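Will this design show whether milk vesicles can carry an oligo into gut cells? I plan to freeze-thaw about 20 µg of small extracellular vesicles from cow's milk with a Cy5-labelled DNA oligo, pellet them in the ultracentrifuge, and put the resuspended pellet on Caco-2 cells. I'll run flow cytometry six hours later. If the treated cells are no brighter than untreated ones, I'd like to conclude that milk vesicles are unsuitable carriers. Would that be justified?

No, because dark cells could also mean that your cleanup removed the cargo before it reached them. With small HepG2 vesicle preps, around 15 µg loaded by freeze-thaw or sonication, a single ultracentrifugation wipes out nearly all the oligo signal seen on capture beads. The vesicles may be poorly recovered, or loosely bound oligo may come off. For milk vesicles, treat this as a risk to check.

To check it, divide a loaded prep equally and spin one half. Capture both halves on aldehyde/sulfate latex beads, alongside an oligo-only control, and measure Cy5 and a vesicle marker. Dilute both equally until marker intensity follows vesicle amount, since the beads can saturate. A drop in both signals means lost or poorly captured vesicles, while a drop in Cy5 alone means leaking or loosely bound cargo.

Until you have shown that the signal survives, put the entire loading mixture on the cells. Give control wells free oligo at the same final concentration, then wash, fix and measure. Judge your vesicles by their gain over those wells.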